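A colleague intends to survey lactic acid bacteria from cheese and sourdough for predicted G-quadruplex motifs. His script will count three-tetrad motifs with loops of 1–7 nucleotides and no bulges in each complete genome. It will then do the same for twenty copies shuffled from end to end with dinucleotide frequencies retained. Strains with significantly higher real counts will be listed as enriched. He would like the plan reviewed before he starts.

A genome's motif total is the sum of contributions from many stretches of DNA, each with its own composition. An end-to-end shuffle blends those stretches together, so the plan cannot tell whether local composition already accounts for an excess.

In oral bacteria, the difference is large: only about one enrichment call in five survives when composition is held within 1-kb windows. That pattern isn't established for food fermenters, but he should check for it before naming any strain.

The essential revision is a second null. He can keep his present shuffle as the baseline, applied to each contig, and run the same algorithm inside non-overlapping 1-kb windows, so that scale is the only change. The window length is a working choice and may not be the best one. He is right to simulate the baseline, as the shortcut length × (GC/2)^12 underpredicts in GC-poor genomes and overpredicts in GC-rich ones.

Twenty copies is a sensible start for each null, with identical scanner settings throughout. These bacteria tend to be GC-poor, so some mean counts may approach zero. Those strains need more copies, and their large ratios deserve little trust. Each observed count should then go through a one-sided Poisson test against each mean, followed by Benjamini–Hochberg correction across genomes.

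Next he should compare the expectations themselves. When they are close and the verdicts agree, the finding stands at both scales. When they are close but the verdicts split, it is borderline. When the local value moves well toward the real count, the excess depends on scale. Repeats sometimes contribute, so any strain that passes either test also needs a separate report of recurring motif sequences.

This comparison won't reveal whether a lost excess came from diffuse G-rich DNA or from repeats and clusters. It also cannot show that motifs arose by chance, since their own guanines feed the local expectation.

The plan should go ahead with both nulls reported. He should write "enriched" for strains that pass both, without implying selection, "shared with the surrounding sequence" for excesses that vanish locally, and "no excess detected" for strains that pass neither.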